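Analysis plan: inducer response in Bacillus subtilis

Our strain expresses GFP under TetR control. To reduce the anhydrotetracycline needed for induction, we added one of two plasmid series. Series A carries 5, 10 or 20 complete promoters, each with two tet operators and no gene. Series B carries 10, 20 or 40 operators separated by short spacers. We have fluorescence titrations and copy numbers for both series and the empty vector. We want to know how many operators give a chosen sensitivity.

The two series will be analysed separately. Pooling them by operator count would assume that every site captures TetR equally well, whereas bare operators are expected to outperform those inside promoters. A promoter without a gene can still initiate transcription, which may disturb binding, although that mechanism is unproven.

1. We will calculate sites per cell as repeats × operators per repeat × plasmid copy number.
2. We will fit each titration to f(I) = αk + kIⁿ/(Kⁿ + Iⁿ), where I is inducer concentration, αk is leak, k is amplitude, K is the midpoint and n is steepness. Nearly flat curves will receive no K.
3. We will plot K, leak and fold induction against sites for each series, with the empty vector as zero.
4. We will estimate relative potency from the counts giving equal effects and select the shortest adequate array.

At matched counts, we predict lower K, more leak and lower fold induction for series B. The bacterial evidence comes from one E. coli strain, so these plots must establish both the direction and its size in Bacillus.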